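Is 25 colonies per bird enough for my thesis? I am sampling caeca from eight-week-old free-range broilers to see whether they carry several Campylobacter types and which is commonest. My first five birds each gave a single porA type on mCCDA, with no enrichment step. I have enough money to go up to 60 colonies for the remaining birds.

Spend that money on deep porA amplicon sequencing. Whether you take 25 or 60, discrete colonies can all be one minority type while another abundant type grows on the same agar.

For each bird, sequence DNA from mixed caecal contents and from everything scraped off its plate, including spreading growth. Rank types by the caecal reads, and use the scrape to establish which ones grow. The evidence covers few flocks, so check your own picks: a tiny (1 − p)^25 for a missed type at read frequency p signals systematic disagreement.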